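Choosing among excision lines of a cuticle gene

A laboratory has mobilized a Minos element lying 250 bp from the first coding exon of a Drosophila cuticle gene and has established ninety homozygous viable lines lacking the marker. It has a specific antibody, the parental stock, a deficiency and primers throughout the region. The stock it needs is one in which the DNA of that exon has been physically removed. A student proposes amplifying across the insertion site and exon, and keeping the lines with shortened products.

The student's plan is appropriate. PCR sizing loses useful lines when the goal is any loss-of-function allele, because a small or distant noncoding lesion may abolish detectable protein while leaving the band unchanged. In that kind of screen, every line should be stained first. Here, however, the requirement is removal of a particular exon. A line that retains it is unsuitable however little protein it makes, and PCR measures the required property directly.

Proceed as follows.

1. Choose primers that enclose both the insertion site and the entire exon, with room on each side for a deletion to extend. Check that wild-type DNA gives one clean product.

2. Prepare DNA from homozygotes of each line. Run the reactions alongside wild-type DNA, the parental insertion stock and a no-template control. Include an unrelated amplicon to check DNA quality.

3. Set aside lines with normal-sized products. Losing the exon would visibly shorten the band, so these are not candidates for the required deletion.

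4. Keep lines with shortened products. If a line gives no product despite good DNA, repeat with more widely spaced primers, since a large deletion may have removed a primer site. A retained piece of the element can also enlarge the product or prevent amplification.

5. Sequence each candidate's junction and align it with the parental sequence. Keep deletions that remove the whole exon and spare neighboring genes. Confirm that primers inside the exon give no product.

6. Characterize the selected lines over the deficiency, comparing their phenotypes with those of heterozygous controls. Stain these few lines to learn whether any protein remains, bearing in mind that a shortened product might lack the epitope.

If a precise excision is retained as a control, confirm its normal protein and phenotype in the same experiment. There is no need to stain all ninety lines to find the deletion.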